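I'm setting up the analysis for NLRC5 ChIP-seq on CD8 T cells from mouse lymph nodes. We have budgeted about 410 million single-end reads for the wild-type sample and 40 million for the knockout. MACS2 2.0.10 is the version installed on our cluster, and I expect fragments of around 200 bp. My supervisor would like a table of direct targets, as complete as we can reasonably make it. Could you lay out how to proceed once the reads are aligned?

Plan on six peak calls, one with everything and five with random subsets. With this factor and version, a library as deep as yours and a much smaller control give only about half the peaks that 30 million reads do. A table based on the single big run would leave out real targets.

1. Make five files of 30 million reads, each drawn at random from the wild-type alignment with its own seed.

2. Call each file, and the original, against the same knockout. Leave the settings at their defaults, including q = 0.05.

3. Line up the six outputs by genomic position. Mark every peak that turns up repeatedly in the small files but is absent from the original's output. This comparison matters most, because it shows which targets are at stake.

4. Check the marked sites by ChIP-qPCR in wild-type and knockout cells, or with ChIP-seq from a separate biological sample. An artifact in your library can recur in all five files, so you need outside evidence. If the loss is occurring, the subsets should bring the count back to about what a replicate of ordinary depth gives.

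5. Browse the coverage at likely target genes for weak sites that were not called.

6. Optionally, see whether the threshold is concealing reproducible peaks. Recall the subsets with `-p 0.001 --to-large --nomodel --shiftsize 100`, adjusting that last value to half your estimated fragment length. Filter all ten pairs at an irreproducible discovery rate of 0.01. This cannot certify that you have every site, and a short list may simply reflect how selectively NLRC5 binds.

Should the marked sites prove real, give your supervisor a table built from the subsets. Should the 410-million-read call already contain every recurring peak, give them that one.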